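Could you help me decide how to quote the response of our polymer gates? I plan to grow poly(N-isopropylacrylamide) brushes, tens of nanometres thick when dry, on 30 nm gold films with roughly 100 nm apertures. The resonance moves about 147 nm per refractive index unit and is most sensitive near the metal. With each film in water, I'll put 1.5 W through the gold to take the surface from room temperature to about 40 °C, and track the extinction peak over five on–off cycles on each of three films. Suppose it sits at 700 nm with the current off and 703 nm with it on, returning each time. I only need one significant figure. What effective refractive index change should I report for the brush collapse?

The shift is 3 nm to the red, and dividing by 147 nm per refractive index unit gives +0.020. That direction fits collapse, since above about 32 °C the brush expels water and packs higher-index polymer near the gold, where the resonance is most sensitive.

The current also warms the water, though, so how much of the shift could that be? Water's index falls by roughly 0.0001 per degree or a little more, giving about −0.002 between room temperature and 40 °C. At your sensitivity, that is roughly 0.3 nm to the blue. It is a tenth of your signal and in the opposite direction, so it can't be producing the redshift. Allowing for it would only raise the brush contribution to about 0.022, which rounds to the same single figure.

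The value is an average over the sensing field, so keep the word "effective" when you quote it. Report a reversible effective refractive index increase of about 0.02 on collapse.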